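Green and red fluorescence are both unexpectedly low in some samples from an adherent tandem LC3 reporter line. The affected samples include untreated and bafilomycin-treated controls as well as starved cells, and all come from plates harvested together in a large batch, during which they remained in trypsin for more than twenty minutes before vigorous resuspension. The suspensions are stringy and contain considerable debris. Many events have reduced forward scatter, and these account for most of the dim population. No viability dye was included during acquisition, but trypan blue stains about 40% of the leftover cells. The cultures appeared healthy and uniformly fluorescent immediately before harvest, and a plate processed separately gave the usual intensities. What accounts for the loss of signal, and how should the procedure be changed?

The cells were almost certainly damaged during harvest. Prolonged trypsinisation followed by vigorous pipetting ruptures membranes, allowing soluble reporter to leak out and taking green and red down together. The low forward scatter and 40% trypan blue staining reflect those damaged cells, and the stringiness is DNA released by lysis. Autophagy would lower green preferentially and would be opposed by bafilomycin, whereas this loss follows the harvest batch.

Repeat the experiment, harvesting only two or three plates at a time. Rinse with calcium- and magnesium-free PBS, add warm trypsin-EDTA, and stop as soon as the cells release with a tap, usually after 3 to 5 minutes. Quench immediately with several volumes of cold medium containing serum, pipette gently, and spin at about 300 g for 5 minutes. Resuspend in cold PBS with 1 to 2% serum or BSA, pass through a 40 µm strainer, and keep on ice, acquiring within about an hour. Stagger treatments to keep their durations equal, and include controls in every batch.

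If the line detaches reluctantly, Accutase or TrypLE is more forgiving. Any remaining stringiness can be cleared with about 50 µg/mL DNase I in buffer containing magnesium and calcium but no EDTA, although this will not rescue damaged cells.

Add DAPI or a far-red viability dye before acquisition, avoiding propidium iodide because it overlaps the red reporter. Exclude debris, doublets and dead cells before calculating the red/green ratio. It is worth trying the revised harvest on a spare plate first, aiming for more than 90% viability and intensities matching the separately processed plate.

Gating the existing files on normal scatter may give a provisional impression, but I would not report those values. Scatter cannot exclude every leaky cell, and partial loss of cytosolic reporter leaves the red lysosomal pool overrepresented, which can mimic increased autophagy.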